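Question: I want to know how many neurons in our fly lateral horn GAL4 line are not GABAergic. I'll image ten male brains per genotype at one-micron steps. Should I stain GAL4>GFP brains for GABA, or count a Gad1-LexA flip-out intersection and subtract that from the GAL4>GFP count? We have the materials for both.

Best answer: Your second option subtracts across genotypes. Taking one tally from another assumes that each item removed was there to begin with, and separate labels offer no such guarantee. Every neuron marked by your intersection but absent from the GFP pattern would wrongly cancel a non-GABAergic cell, leaving your answer too low.

Despite the name, a flip-out intersection can apparently include many cells beyond those counted in its parent. Nobody has established why, and you can't assume that your line is exempt. So use the stain. Mark the GFP-positive cell bodies in each brain, score those same cells for GABA, and subtract the double positives from that brain's GFP total. Ignore stained cells without GFP, and report the mean and spread over your ten brains.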